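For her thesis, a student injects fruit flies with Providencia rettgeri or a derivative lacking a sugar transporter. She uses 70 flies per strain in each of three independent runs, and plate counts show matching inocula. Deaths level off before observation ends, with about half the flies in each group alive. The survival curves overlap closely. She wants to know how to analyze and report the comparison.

**When can the dose conceal a mutant's defect?**

It can do so when it kills every wild-type-infected fly, because a mildly weakened strain may still overwhelm the host. Retesting just below that dose is then necessary.

**Does that apply here?**

It does not. Half the controls survive, so the assay is not saturated and dilution is unlikely to help.

**How should she proceed?**

She should keep her dose, run a log-rank test stratified by run, and report death times and final survival. If the test agrees with the curves, she can report no detectable attenuation under these conditions.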